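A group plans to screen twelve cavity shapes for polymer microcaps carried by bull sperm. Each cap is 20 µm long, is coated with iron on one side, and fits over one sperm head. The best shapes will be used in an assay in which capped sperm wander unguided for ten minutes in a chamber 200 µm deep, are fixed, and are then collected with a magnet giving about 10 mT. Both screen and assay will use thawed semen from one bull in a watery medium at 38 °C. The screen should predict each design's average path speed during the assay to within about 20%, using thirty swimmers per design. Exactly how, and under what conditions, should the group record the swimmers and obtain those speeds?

My first thought is ordinary computer-assisted sperm analysis, with a warmed shallow slide and a second of video per cell. But would that predict this assay?

The bull, medium and temperature already match. Depth might not: a standard slide is only 10 to 20 µm deep, no more than the cap's length, and could hinder rolling and beating differently for each shape. So I want the 200 µm chamber. Should I focus at mid-depth? Sperm accumulate at surfaces, so that could select unrepresentative swimmers. I need to sample them where they actually are.

The iron tempts me to steer them for easier tracking, but a field could constrain rolling and alter speed. The assay's magnet arrives only after fixation, so it has no place in the screen.

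Then there is time. Thawed sperm pushing a load may slow down, so I should sample across all ten minutes. Are thirty enough? If speeds vary by an assumed 40% between cells, the standard error is 40%/√30, about 7.3%, and twice that is about 15%. That fits the target, with little room for bias.

I would therefore record in the assay chamber itself, at 38 °C and the assay's cell density, with no applied field. Using 10× phase contrast at about 60 frames per second, I would take roughly five-second tracks of thirty motile, singly capped sperm per design, spread over the ten minutes and across floor, ceiling and interior in proportion to occupancy. I would smooth each cap's track over a few beats, using one fixed window, divide path length by duration, and average across swimmers, including slow ones.

My one precaution is to match time since thawing to the assay for every design. I expect agreement within 20% for most shapes, with moderate confidence because their variability is unmeasured.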